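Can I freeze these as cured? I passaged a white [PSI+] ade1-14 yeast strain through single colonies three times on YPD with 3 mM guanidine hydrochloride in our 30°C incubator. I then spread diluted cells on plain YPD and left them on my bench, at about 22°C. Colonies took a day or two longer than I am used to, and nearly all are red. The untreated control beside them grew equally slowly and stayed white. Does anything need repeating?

You can go ahead with the ordinary confirmation and freeze them.

Slow growth deserves attention when cells are sitting on guanidine in the cold. Around 22°C, 3 mM can hold back even wild type, especially after dilution, and cells that are not dividing are not being cured. In that situation you would have to work out a suitable dose at the lower temperature.

Your guanidine passages all took place at 30°C, where the standard dose is well tolerated. The plates on your bench contained no drug, and the untreated cells slowed just as much. Yeast simply grows more slowly at room temperature.

Red is the expected color after curing, because soluble Sup35 restores termination at the ade1-14 stop codon and pigment accumulates. Restreak a few red colonies on plain YPD and check that the color is stable. Confirm that they fail to grow without adenine, and that they grow on glycerol, which excludes respiratory petites. Then freeze two or three independent isolates along with the white parent.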